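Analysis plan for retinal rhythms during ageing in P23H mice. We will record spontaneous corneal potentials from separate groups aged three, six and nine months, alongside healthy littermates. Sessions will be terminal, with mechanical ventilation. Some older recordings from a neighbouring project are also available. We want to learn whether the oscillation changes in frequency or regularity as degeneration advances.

Only recordings obtained under ketamine/xylazine (87.5 and 10 mg/kg intraperitoneally), without benzodiazepines, will enter the analysis. This rule also covers archived files, because anaesthesia can alter both outcomes. In rd1, urethane lowers the peak to 7-8 Hz and removes about 4 Hz of its width. Ketamine/xylazine yields a peak roughly 5 Hz wide at the isolated retina's 10-15 Hz, including during paralysis and ventilation. Mixing regimens could therefore mimic an age effect.

Because the P23H rhythm lies near 5 Hz, ventilation will be eased down to 60 breaths per minute on pure oxygen, with gas exchange monitored. We will filter five-second epochs at 1-45 Hz, exclude artefacts and average spectra within eyes. Log power will be modelled as an aperiodic component plus Gaussians, with frequency defined as the mean and width as 2.355 standard deviations. Ages will be compared using one value per mouse.

Accepted peaks must be absent in littermates and independent of breathing and heartbeat. The anaesthetic rationale is thinly supported and borrowed from rd1, so we will check frequencies against isolated P23H retina.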